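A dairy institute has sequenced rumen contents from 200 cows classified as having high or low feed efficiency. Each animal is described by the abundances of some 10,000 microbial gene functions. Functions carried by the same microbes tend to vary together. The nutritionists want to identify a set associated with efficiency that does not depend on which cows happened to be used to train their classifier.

Functions that share a carrier are nearly interchangeable predictors, so their rankings can shuffle while accuracy stays put. Suppose one passes the cutoff with probability q. Treating ten splits as independent for illustration, it passes them all with probability q¹⁰, about 60% for q = 0.95 but 11% for q = 0.8. Modest instability can therefore empty an intersection.

It follows that the importance metric matters and that averaging should help. Within each of ten training sets, grow 20 forests using separate seeds and validation subsets. Sum each function's sample-weighted reductions in Gini impurity, 2p(1−p), where p is a node's fraction of efficient cows. Normalize per forest, then average. This tends to give more repeatable selections than SHAP, although the algebra does not prove it and laboratories disagree. Check by tallying selections under both on shared splits.

Because the number of useful functions is unknown, cut the descending curve at its greatest drop below the chord between its ends. Refit the leaders for up to five rounds, intersecting each time.

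Redundancy also means that, with well-separated classes, pruning sheds informative functions without costing accuracy. Hence, when the round with the highest median AUC leaves very few, inspect earlier intersections.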